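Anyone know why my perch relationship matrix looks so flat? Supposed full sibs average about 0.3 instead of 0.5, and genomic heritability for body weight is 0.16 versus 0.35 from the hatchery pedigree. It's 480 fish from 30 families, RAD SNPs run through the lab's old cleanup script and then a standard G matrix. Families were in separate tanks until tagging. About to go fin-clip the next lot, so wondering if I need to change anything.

Carry on clipping. I suspect the cleanup script fills missing RAD calls with the marker mean, which shrinks relationships. Check the script and the G diagonal, which should average about 1.

A low diagonal that tracks call rate supports this. Rebuild using SNPs with at least 90% call rate and minor allele frequency above 0.05, or impute with LD-kNNi. A high diagonal suggests missed heterozygotes at low depth, which KGD handles. If sib pairs instead cluster near both 0.5 and zero, run parentage assignment for mix-ups.

The heritabilities may still differ, because tank effects can inflate the pedigree estimate. Try fitting tank in both models, though separating it from family is difficult without replicate tanks or half sibs.

Record each fish's original tank, and include the parents and about 20 duplicate clips.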